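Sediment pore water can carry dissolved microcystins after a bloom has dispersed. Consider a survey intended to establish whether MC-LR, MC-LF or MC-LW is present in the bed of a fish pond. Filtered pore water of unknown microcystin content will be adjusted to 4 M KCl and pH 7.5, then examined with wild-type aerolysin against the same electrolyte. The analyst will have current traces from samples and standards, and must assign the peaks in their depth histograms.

Each entry in a depth histogram begins as a temporary fall in current while a molecule occupies the nanopore. When the current holds one level and then recovers, the size of the fall helps identify the congener. Tens of nanomolar is enough to produce clear, long events of this kind.

It is tempting to fill a thin histogram by loading more material. However, excess microcystin alters the events themselves. Blockades acquire two levels and often fail to return to open current, especially at lower voltage. MC-LW behaves this way at 50 nM and MC-LR at 2 µM. The mechanism is unresolved, but dilution restores usable events for both. The procedure therefore puts event shape ahead of event number.

First, prepare separate standards at low concentration. Use 50 nM for MC-LR and MC-LF, and at most 25 nM for MC-LW. Although MC-LF is also aromatic, it does not need the lower loading.

Second, set 160 mV for standards and samples alike. The three congeners differ in depth at this voltage, whereas at 100 mV the two hydrophobic ones linger too long and appear too seldom for reliable histograms. This choice rests on qualitative evidence and is not a known optimum.

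Third, inspect each sample's raw trace before adding anything. Note what proportion of blockades are stepped or remain uncleared.

Fourth, dilute the sample with the same 4 M KCl buffer and repeat the recording at the same voltage. The check is needed because the sample's content is unknown and behaviour in sediment pore water isn't established. Compare proportions, since dilution cannot be counted on to increase the number of events. Scarcity alone does not indicate overload, and a longer recording is worth trying when events are clean and clear promptly.

Finally, choose the recording to match against the standards. If both show single-level events that clear, use the undiluted sample. If dilution lowers the proportion of stepped or uncleared events, assign the peaks at the lower concentration.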